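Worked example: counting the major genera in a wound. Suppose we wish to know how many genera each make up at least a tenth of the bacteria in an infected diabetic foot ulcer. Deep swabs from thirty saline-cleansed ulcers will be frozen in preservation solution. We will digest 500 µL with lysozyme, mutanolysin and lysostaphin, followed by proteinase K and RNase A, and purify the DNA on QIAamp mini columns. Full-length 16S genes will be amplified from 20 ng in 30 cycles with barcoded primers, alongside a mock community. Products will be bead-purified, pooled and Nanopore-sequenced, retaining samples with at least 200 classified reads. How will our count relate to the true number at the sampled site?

My first concern is whether reagent DNA could compete with the ulcer's bacteria, since most of the 20 ng will be human. If only 0.1–1% is bacterial, I still have roughly 5,000–50,000 genomes, or 20,000–200,000 16S copies. Reagents typically contribute tens to hundreds of copies per reaction, whereas a false major genus needs thousands. Contamination should therefore matter only in an unusually sparse swab, which an extraction blank would help expose.

Next I wonder whether 200 reads is enough. A genus at 10% gives about 20 reads, with a standard deviation near four. I would almost always count a genus at 20% and reject one at 3%, so only borderline genera will flip.

Finally, reads are not cells. The enzyme mixture should open the main Gram-positive wound organisms, and common wound genera mostly carry about four to seven 16S copies. Together with primer preferences and any late PCR plateau, that could shift shares roughly twofold, moving marginal genera in either direction. The mock community should reveal gross amplification bias.

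I expect our count to approximate the true number at the sampled site, typically one to four genera, and usually to match it or differ by one.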